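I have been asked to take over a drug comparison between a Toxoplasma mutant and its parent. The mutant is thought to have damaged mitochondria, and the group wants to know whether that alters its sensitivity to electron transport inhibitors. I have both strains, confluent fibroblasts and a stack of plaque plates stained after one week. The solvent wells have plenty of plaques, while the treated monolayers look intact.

What does an intact monolayer tell me? Only that nothing cleared a visible patch in a week. Dead parasites and very slow ones would both give that picture, so I need a longer incubation. Shortening the exposure is tempting, but then I would be measuring recovery after washout.

I will let about 500 tachyzoites per well invade for 4–5 hours, aspirate, and add drug for the rest of the assay. On days 5 and 7, I will search spare plates at high magnification. Healthy vacuoles clustered without clearing would mean survivors that need time.

I should fix one treated set on day 5 to catch fast growth, and separate solvent plates on days 5–7 while they are countable. The main treated plates can sit undisturbed until about day 12, when I will fix both strains together. Percent survival is 100 × treated plaques / that strain's solvent plaques, small ones included, and I will record both fixation days.

Day 12 has little evidence behind it, so my spares get the final say.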